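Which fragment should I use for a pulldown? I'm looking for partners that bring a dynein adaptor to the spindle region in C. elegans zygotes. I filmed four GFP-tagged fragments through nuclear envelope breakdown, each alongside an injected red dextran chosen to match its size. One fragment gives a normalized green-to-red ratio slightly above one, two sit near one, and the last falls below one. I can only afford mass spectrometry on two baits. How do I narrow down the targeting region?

Most people would keep the fragment above one and call the others passive, but that could discard fragments that still localize. Dextran becomes concentrated in the spindle region after breakdown. Your fragments near one may therefore be enriched, and the lowest may simply be entering passively. Size matching offers little protection, as large and small dextrans concentrate on much the same schedule.

Before picking baits, reanalyze the green channel alone. Mask the centrosomes and calculate N, the mean spindle intensity divided by mean embryo intensity before pronuclear growth.

Then repeat the imaging with red, nonreactive polyethylene glycol (PEG) that stays out of intact pronuclei, waiting at least three hours after gonad injection. PEG should not concentrate there, but this has not been widely tested, so check that it settles near cytoplasmic intensity on its own. At its plateau, calculate E = N_fragment/N_PEG.

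Look for the region shared by fragments with E reproducibly above one, and choose baits containing it. Treat that region as a candidate, because accumulation can occur without a specific partner.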